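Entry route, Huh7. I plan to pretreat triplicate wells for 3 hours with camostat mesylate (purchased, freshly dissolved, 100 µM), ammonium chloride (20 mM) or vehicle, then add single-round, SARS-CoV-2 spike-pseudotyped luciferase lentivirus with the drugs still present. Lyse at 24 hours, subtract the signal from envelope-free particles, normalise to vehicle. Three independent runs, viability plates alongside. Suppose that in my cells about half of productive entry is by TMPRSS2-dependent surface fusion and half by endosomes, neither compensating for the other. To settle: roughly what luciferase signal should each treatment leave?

With two independent routes each carrying half of entry, I expect a complete block of either to leave half the signal. What I need to check is whether each block lasts while the particles are entering.

Camostat is my first concern, because its ester hydrolyses in serum-containing medium, with a half-life of roughly an hour or a few. Much of the parent could be gone after the 3-hour pretreatment. However, the first product, GBPA, also inhibits TMPRSS2 and decays more slowly to the essentially inactive acid. Both inhibit cellular entry at roughly a micromolar or below, so starting from 100 µM I would have to lose well over 90% of their combined amount before the block weakened appreciably. That is unlikely during the first several hours, when most entry occurs.

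Ammonium chloride raises endosomal pH within minutes and reverses quickly on washout, but here it stays in. Could the cells use it up? A 100 µl well holds 2 µmol, against a total cell volume of roughly 0.05 µl, so neither trapping nor metabolism should drain it. At 20 mM it should suppress most cathepsin-dependent entry throughout.

I also wonder about reading at 24 hours. Reverse transcription, integration and expression take roughly 12 to 24 hours, so counts will be lower than at 48 hours. The vehicle wells share that delay, however, and any difference in entry time between routes, probably under an hour, is small beside it. The ratios should hold provided the signal is well above the envelope-free background.

I therefore expect camostat and ammonium chloride each to leave roughly 50% of the background-subtracted vehicle signal, assuming the viability plates are unaffected. The two together, if tested, should bring it close to background.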